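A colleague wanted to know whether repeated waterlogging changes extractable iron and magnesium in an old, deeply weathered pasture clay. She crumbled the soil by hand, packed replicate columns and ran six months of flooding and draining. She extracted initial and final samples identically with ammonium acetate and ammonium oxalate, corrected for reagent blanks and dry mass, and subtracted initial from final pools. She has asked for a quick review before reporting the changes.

Her subtraction is appropriate. It becomes misleading as a measure of weathering products when the starting material is freshly crushed rock, which can yield more to these reagents before leaching than afterward, even if well rinsed. That situation calls for comparison with equally leached controls. Her material is a mature clay crumbled by hand, so it has no freshly ground mineral faces, and secondary phases already dominate its extracts. She should go ahead and report final minus initial values as changes in the extractable pools, with uncertainty from her replicate columns.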